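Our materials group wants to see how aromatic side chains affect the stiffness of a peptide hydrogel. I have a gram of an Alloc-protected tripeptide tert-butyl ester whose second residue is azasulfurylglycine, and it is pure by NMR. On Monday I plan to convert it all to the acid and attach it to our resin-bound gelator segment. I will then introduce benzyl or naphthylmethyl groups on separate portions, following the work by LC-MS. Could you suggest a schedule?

Keep the ester on for now, because the sulfonyl-bound hydrazide NH needs a temporary Fmoc group first. Without it, the activated acid can fall apart, leaving most of your gelator two residues short.

On Monday, add Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane. Hold at 0 °C for an hour, then at room temperature for 18 hours.

On Tuesday, chromatograph, budgeting for about a 30% loss. Treat with 1:1 TFA/dichloromethane for 90 minutes, remove the TFA thoroughly, and start an 18-hour coupling in DMF (acid, DIC and HOBt, each 1.25 equivalents).

On Wednesday, acetylate leftover amines, then deprotect with two half-hour treatments of 20% piperidine in DMF. Verify a cleaved sample's mass, as the precedent comes from a single peptide family. If it is intact, alkylate for 18 hours in DMF with 3 equivalents each of bromide and 40% aqueous tetraethylammonium hydroxide.

On Thursday, repeat the LC-MS. Expect roughly half to three quarters monoalkylation, and look for dialkylated material before pushing further.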